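A hasty reader would call the silencing complex PRC2 an enhancer binder, because an enhancer-associated histone mark pulls down slightly more of it than a promoter mark does. It actually occupies broad regions around repressed promoters, where both marks are low and the sorting rule fails.

Similarly, the marker O4 seems to count fat stromal cells successfully reprogrammed toward myelin production. Yet one added factor, Sox10, induces it without full conversion. A better marker, combined with branched shape, separates the populations.

Both categories swell because outsiders pass the entry test.

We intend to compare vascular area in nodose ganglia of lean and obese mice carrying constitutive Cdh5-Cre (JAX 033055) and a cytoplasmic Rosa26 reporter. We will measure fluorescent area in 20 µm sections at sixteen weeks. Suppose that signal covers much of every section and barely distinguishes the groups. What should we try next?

One signal decides what counts as vessel, so anything else carrying it enlarges the total.

| Test | Intended target | Also admitted |
|---|---|---|
| Histone mark ratio | Enhancers | Repressed promoters |
| O4 | Converted cells | Incomplete conversions |
| Cdh5-Cre reporter | Endothelium | Sensory neurons |

Vascular area will be overestimated, and a real dietary effect could be buried. The last table entry is a known property of this strain: nearly all nodose and dorsal root ganglion neurons recombine, probably following fleeting promoter activity in the embryo. Sympathetic stellate neurons do not, so checking them would falsely reassure you.

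Shortening the exposure won't remove genuine labelling. Stain for NeuN and CD31, count reporter-positive neurons in several untreated adults, and remeasure using only CD31-positive tubes. If you need a genetic label, try Tie2-Cre (JAX 008863). It spares dorsal root ganglion neurons, but allow for labelled blood cells and verify the nodose yourself.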